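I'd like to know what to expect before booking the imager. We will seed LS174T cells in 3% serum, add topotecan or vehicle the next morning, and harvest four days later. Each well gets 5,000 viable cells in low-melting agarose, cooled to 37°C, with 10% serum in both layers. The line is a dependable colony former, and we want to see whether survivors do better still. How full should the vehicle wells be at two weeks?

Scalding the cells is the familiar fear, but agarose at 37°C won't do that. What catches my eye is that the line's reputation comes from one way of keeping it, and you will keep it another way. Recent living conditions can go on influencing performance after they are lifted. Certain mice learn fear less well from watching others if they have been housed alone since the previous day, although the training itself is identical.

Your counterpart to that housing is five days on reduced serum. It will lower your reference point, so you might either reject a good gel or take any survivor colonies for a newly gained trait.

Expect few or no colonies in the vehicle wells. LS174T largely loses its agar growth after this time in 3%, and 10% in both layers doesn't make up for it. The mechanism and duration are unknown. Keep that control, but also seed untreated cells in 10% on the same day, ideally with a topotecan partner, and harvest everything identically. Read those untreated 10% wells first. If they grow while viable 3% controls don't, the assay works. If survivors exceed only the 3% controls, report just that, since topotecan may have preserved or restored what the line could already do.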